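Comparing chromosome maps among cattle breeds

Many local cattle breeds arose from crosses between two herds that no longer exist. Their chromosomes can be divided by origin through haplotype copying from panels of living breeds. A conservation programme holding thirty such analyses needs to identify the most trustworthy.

Fst between the inferred herds can be nearly useless for predicting expected accuracy, because separation depends on living panels resembling one herd more than the other. Rst measures this imbalance. Reassemble each herd from its most probable segments, find every panel's Fst to the two herds, A and B, and average (A − B)² / (0.5 × [A + B]) over panels. Rank analyses that share panels, treating the lowest as possibly overconfident. The improvement over Fst is modest and lightly tested, so verify it using simulated crosses whose parent breeds are withheld from the donors.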